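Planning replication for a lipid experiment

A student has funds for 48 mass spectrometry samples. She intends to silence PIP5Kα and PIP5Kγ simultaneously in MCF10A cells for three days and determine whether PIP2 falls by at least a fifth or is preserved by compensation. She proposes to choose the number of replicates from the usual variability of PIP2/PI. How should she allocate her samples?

Spend the first samples on establishing whether PI is stable, and hold the rest until that is settled. This double knockdown lowers PI per sample even though viability does not significantly decline. Should PI per cell drop by a fifth, the very PIP2 loss she hopes to detect would produce no change in the ratio. Extra replicates would merely narrow the interval around a misleading value.

Start with at least three independent, matched experiments. Duplicate control and knockdown dishes in three experiments use twelve samples. Collect material for protein measurement too.

Correct PI with its internal standard only, and average the duplicates. For each experiment, calculate d = ln(knockdown PI/control PI). The 95% confidence interval for the fold change is exp(mean d ± t × s/√n), where s is the standard deviation of d, n is the number of experiments, and t is 4.30 when n is three.

Budget from the variability of PIP2/PI only if this interval rules out a PI shift big enough to change the conclusion. An interval that includes both 1.0 and 0.8 has not established stability.

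Otherwise, estimate the replication needed with an independent normalizer, using that normalizer's own scatter. Expect difficulty: in this system, neither total protein, a loading-control protein nor other phospholipids give enough precision to pick out a 20% change readily. Doubling the standard deviation roughly quadruples the samples required.

If the cost exceeds her budget, compensation should be reported as undetermined. Acute inhibition is a practical use of the remainder, although it should not be assumed superior. Thirty minutes with CRT349, titrated around 30 µM, or CRT630, at no more than 10 µM, lowers PIP2 while leaving PI steady. She should therefore reserve 36 samples for three experiments, each covering vehicle and five doses of each compound, with PI verified again throughout.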